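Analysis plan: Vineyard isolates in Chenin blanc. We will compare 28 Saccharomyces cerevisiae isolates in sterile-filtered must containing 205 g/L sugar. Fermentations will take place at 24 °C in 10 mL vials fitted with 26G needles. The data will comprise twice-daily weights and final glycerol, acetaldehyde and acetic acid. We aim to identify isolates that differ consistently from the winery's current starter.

Comparisons will use stationary 5 mL fills, because mixing at this scale reduces repeatability. It also shifts metabolites: acetic acid generally drops in shaken 5 mL fills, whereas shaken 3 mL fills accumulate acetic acid and acetaldehyde far beyond wine concentrations. Agreement with mean CO2 curves from shaken bioreactors will not count as validation, since both fills can achieve it.

Because evidence across laboratories is inconsistent, we will first test these three conditions on four isolates in sextuplicate. Within-isolate coefficients of variation will be averaged, then totalled separately for kinetics and metabolites. The smallest totals will decide the final setup.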